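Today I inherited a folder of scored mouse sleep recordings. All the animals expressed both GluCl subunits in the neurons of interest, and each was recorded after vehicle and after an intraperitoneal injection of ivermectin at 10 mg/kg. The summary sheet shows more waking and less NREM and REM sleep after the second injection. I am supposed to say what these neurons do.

A quick paired test would credit the neurons with something ivermectin can do alone. This dose can push mice toward waking and away from both sleep states without any functional channel. I will report that resemblance and leave the cells' role entirely open.

To get an answer, I need mice with matching surgery that express only β. Giving some 10 mg/kg would show whether the inherited effect exceeds the drug's.

For the repeat, I will try 5 mg/kg, as 2.5 mg/kg may be too weak. Those figures are thinly supported, so I will record controls for a baseline day and at least two days after dosing. I need unchanged sleep, intervals tight enough to exclude my expected effect, and electrophysiological evidence of day-two silencing in two-subunit animals.

Then both groups will get vehicle followed by ivermectin at matching circadian times, with four days analyzed phase by phase. My estimate will be the two-subunit group's change from vehicle minus the controls' change, tested as a group × treatment interaction.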